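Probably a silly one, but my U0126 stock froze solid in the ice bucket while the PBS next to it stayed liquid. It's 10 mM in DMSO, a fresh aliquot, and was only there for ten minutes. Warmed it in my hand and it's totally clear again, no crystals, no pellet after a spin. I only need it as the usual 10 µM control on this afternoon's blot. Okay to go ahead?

Yes, go ahead. DMSO freezes at about 18.5 °C, so it normally goes solid on ice, whereas PBS freezes just below zero and stays liquid. One brief freeze and thaw won't harm the U0126, and a clear solution with no pellet is just what you want to see.

Give it a quick vortex and keep it capped at room temperature while you work. Your 10 µM is a 1:1000 dilution, or 2 µL in 2 mL, with 0.1% DMSO as the matching vehicle control. Mix it promptly into warm medium and, if you're stimulating the cells, pretreat for 30 to 60 minutes and leave the drug on throughout. You should see phospho-ERK fall sharply while total ERK stays level.

Any leftover stock can go back at −20 °C. Next time, skip the ice and let the tube reach room temperature before opening it, since DMSO readily takes up moisture.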